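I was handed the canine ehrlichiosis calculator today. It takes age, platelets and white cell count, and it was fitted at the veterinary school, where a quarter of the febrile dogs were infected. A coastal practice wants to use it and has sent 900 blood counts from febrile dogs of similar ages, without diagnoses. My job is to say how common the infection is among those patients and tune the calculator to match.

Most people would first let expectation-maximisation infer prevalence from the scores. But if uninfected coastal dogs have slightly lower platelets, perhaps from babesiosis, it could invent plenty of ehrlichiosis. Averaging predictions would drag me towards the school's 25%. I can't trust either, or check them with this file.

I'll request confirmatory testing of about 100 consecutive febrile dogs, regardless of score, for roughly ±10 percentage points. Then I'll add the log odds of that confirmed fraction, minus ln(0.25/0.75), to each prediction's log odds, and check calibration on further confirmed dogs.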